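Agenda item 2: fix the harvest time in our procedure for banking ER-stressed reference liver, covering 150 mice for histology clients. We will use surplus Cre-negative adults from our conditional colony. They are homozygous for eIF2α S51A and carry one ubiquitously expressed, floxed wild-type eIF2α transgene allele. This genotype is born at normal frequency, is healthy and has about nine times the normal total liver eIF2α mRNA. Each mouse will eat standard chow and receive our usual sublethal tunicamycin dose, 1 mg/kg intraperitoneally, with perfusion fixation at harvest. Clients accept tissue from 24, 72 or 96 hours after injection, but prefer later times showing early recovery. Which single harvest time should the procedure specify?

In ordinary mice, 1 mg/kg tunicamycin produces clear hepatic stress and steatosis by 24 hours, with recovery beginning around the third day. Client preference therefore points to 72 hours, provided that the dose is also sublethal in this genotype.

The case for equivalence is reasonable. Without Cre, the rescuing transgene remains intact, and standard chow adds no metabolic burden. Phosphorylated eIF2 inhibits the scarcer eIF2B, so a minority of S51A protein should not by itself prevent translational attenuation. Normal birth frequency and health, however, demonstrate rescue only under resting conditions.

The ninefold mRNA figure does not close that gap. It measures neither the wild-type share of assembled eIF2 nor its phosphorylation under stress. Assembly is limited by the other subunits, and surplus free alpha subunit adds no regulatory capacity. Moreover, a liver average says little about individual cells or other organs. Even a nominally ubiquitous transgene can be expressed unevenly, and any poorly expressing hepatocyte, renal tubule or pancreatic cell falls back on protein that cannot be phosphorylated. Such tissue could function normally until challenged systemically.

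If rescue is incomplete, injury would progress during the second and third days, just when recovery is expected. Animals found dead could not be perfused, and survivors would form a selected, misleading reference set. The costs are thus unequal: an early harvest forfeits a preference while still supplying acceptable tissue, whereas a late harvest stakes 150 animals on tolerance that the stated facts do not establish.

Specify 24 hours, and describe the bank as acute ER-stress liver from transgene-rescued S51A mice. Deterioration before 72 hours is an unproven risk, and its likelihood is uncertain, but confidence is good that 24 hours will yield acceptable tissue. Monitor the animals through harvest against defined humane endpoints.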